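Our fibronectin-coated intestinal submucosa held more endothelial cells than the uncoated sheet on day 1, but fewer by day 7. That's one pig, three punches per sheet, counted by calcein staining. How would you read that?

I'd read it as fibronectin possibly helping attachment, with no good evidence yet that it hurts later. With one sheet per treatment, your punches are subsamples, so any difference between the sheets looks like a coating effect.

These are the explanations I'd consider, likeliest first:

- The sheets differed, particularly in face or region. The luminal face is denser than the abluminal one. Pig jejunal submucosa also has smooth and wrinkled regions side by side, and day-7 endothelial survival can be much lower on wrinkled tissue, so check whether your coated sheet was more wrinkled. Thickness and residual detergent can vary too.
- The coated punches filled up early, then shed cells. Near confluence on day 1, followed by bare patches or peeling edges, would support that, and halving the seeding density should help.
- The count is misleading. Touching calcein-stained cells merge, so a good monolayer can score as fewer cells. Compare covered area in your existing images.

Next time, cut neighboring punches from the same region of one sheet, keep the same face up, and randomize them to fibronectin or buffer. Use about four per group at days 1, 3 and 7, counting Hoechst-stained nuclei alongside calcein and a dead stain. Aim for three pigs, treating each as one replicate.

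If the reversal disappears, it was probably sheet variation or counting. If it persists below confluence, try a lower fibronectin concentration, or skip coating if day-7 coverage is what you need.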